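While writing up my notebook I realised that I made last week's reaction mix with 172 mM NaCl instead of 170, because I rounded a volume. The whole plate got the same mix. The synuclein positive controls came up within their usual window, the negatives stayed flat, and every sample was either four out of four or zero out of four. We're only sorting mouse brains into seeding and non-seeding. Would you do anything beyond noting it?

No, noting it is enough. Going from 170 to 172 mM is a change of about 1.2%, comparable to ordinary pipetting error and far smaller than the salt changes people use to alter synuclein seeding kinetics. Every well got the same mix, your controls behaved, and there were no borderline samples whose calls might have shifted.

A line such as "NaCl 172 mM instead of 170 mM owing to volume rounding, whole plate, controls as expected, results accepted" covers it. Keep your seeding and non-seeding calls and carry on with 170 mM next time.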